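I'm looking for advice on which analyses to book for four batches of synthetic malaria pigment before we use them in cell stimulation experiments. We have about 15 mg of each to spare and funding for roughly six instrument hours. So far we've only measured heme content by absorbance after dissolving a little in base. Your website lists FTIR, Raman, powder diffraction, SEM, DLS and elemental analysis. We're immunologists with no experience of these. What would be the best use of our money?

I'd book FTIR, powder diffraction and SEM on all four batches. Together they tell you whether you have the right material and whether the crystals are alike enough to compare in cells, which absorbance after dissolving cannot show.

1. Start with FTIR, allowing about one hour in total and 1 to 2 mg per batch. Strong bands near 1660 and 1210 cm⁻¹ identify β-hematin, the synthetic pigment, whatever its crystal size. Rewash or remake any doubtful batch before spending more on it.
2. Give powder diffraction about three hours, using 5 to 10 mg per batch on a low-background holder. It confirms the crystal form and reveals leftover crystalline hemin or salt. Ask for peak widths too, since broad peaks suggest nanocrystals. The powder is recoverable, though no longer sterile.
3. Use the last two hours for SEM, which needs under 1 mg each. Ask for several fields at matched magnifications, and choose batches with uniform, parasite-sized crystals of about 0.5 to 1 µm. Clumps of crystals near 0.1 µm can stimulate mouse macrophages more at the same dose, though other cells may differ. Matching natural pigment's size doesn't guarantee matching its activity, so compare directly if that matters.

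Skip Raman, which largely overlaps with FTIR here, and elemental analysis. DLS is worth adding later only if you suspect clumping, as it sizes dark, elongated crystals poorly.

Send the samples washed in pure water and thoroughly dried, and ask whether preparation and interpretation count toward your hours. Keep about 2 mg of each for an endotoxin assay with a spike recovery control, because none of these instruments will detect contamination at levels that activate your cells.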